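Dear student,

A control that produces the measured effect will hide that effect in your sample. Antiviral coatings can seem worthless beside uncoated steel, because the steel itself reduces recoverable virus during long wet contact. It takes an inert plastic surface to show how much both are doing.

Likewise, virus particles lacking their envelope protein seem an ideal blank for envelope-specific capture by bacteria. Yet they can be stickier than complete particles, probably through other glycoproteins, so subtracting them understates capture. That brings me to your plan.

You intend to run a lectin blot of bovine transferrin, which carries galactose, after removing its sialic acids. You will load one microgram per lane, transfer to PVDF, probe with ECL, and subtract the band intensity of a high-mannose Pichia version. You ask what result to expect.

Your yeast lane, like the steel and the stripped particles, is only presumed blank. If it stains, your difference will be too small or even negative, falsely suggesting absent galactose.

On arrays, such yeast protein can bind ECL, GSL-1 and EEL, the first two sometimes more strongly than they bind galactosylated protein. The cause is unproven and labs disagree, so check your raw bands before subtracting.

Add lanes of your transferrin treated with β1-4-galactosidase and mock-treated, verify removal independently, and confirm equal loading by antibody. The treated band should fade. Use that as your baseline, and accept the yeast lane as negative only if it proves blank with ECL.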